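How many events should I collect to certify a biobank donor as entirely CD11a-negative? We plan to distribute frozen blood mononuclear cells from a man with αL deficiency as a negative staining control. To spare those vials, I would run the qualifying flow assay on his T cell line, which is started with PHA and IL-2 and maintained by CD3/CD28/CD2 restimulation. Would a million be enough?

You would be testing cultured cells but shipping uncultured ones. Some αL-deficient people carry revertant, CD11a-positive memory T cells at around 1–3% of blood mononuclear cells, yet their lines, grown your way, stain negative. Deficient cells proliferate well, whereas revertants apparently don't with PHA or CD3/CD28, although that hasn't been examined systematically. Extra events from the line cannot certify his blood.

Thaw one distribution vial and stain it without culture for CD11a, CD3 and memory markers. Sequence *ITGAL* directly from any positive population, and base the certificate on that vial.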